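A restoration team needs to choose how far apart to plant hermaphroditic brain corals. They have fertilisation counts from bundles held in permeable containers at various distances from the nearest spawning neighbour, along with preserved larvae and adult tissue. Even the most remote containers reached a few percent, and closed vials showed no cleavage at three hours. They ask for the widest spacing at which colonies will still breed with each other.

Fit the spacing curve to outcrossed fertilisation established by larval genotypes. The reason follows from how embryos arise.

Let S be the proportion of eggs fertilised by sperm from their own colony, and X the proportion fertilised by other colonies. Ignoring parthenogenesis, the count gives F = S + X. Distance reduces X, but parental sperm accompany every bundle, so remote containers can have F = S.

Subtracting a vial count C recovers X only if C = S. Yet colonies may differ in self-compatibility, and selfing can start after the three-hour reading. Thus C = 0 does not imply S = 0. The delay is thinly documented, so check it by rereading vials at six hours.

Inheritance supplies the missing quantity. Type larvae and adults at several hundred SNPs and assign fathers, including the mother as a candidate and allowing for error. The outcrossed fraction p, marked by non-maternal alleles, estimates X/F. Hence X = pF.

If none of n larvae is outcrossed, X has a 95% upper limit near 3F/n, which is optimistic with few mothers. Choose a spacing where X meets the restoration target.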